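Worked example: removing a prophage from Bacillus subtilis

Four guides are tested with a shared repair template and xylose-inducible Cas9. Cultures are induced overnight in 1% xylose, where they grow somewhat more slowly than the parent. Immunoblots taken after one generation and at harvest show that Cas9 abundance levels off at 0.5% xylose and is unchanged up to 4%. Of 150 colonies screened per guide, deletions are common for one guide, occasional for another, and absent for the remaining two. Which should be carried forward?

Carry forward the guide with the highest confirmed deletion frequency.

Before setting the others aside, consider whether the induction gave them a fair test. When Cas9 toxicity forces the use of a low inducer dose, weak guides can appear inactive. One generation at several times the growth-arresting dose, followed by plating without inducer, may then reveal deletions. That remedy depends on extra inducer producing extra Cas9. Here the immunoblots show that expression has already reached its plateau at half the working concentration. A pulse of more xylose would add no nuclease, so the ordinary comparison stands.

For each guide, divide the number of confirmed deletions by the number of colonies screened. Where none was found among n colonies, report an approximate 95% upper bound of 3/n. With 150 colonies this is 2%, which leaves room for rare editing but gives no reason to pursue those guides when a productive one is available. Purify a few clones made with the best guide, check them by PCR from outside the homology arms, and sequence the junction.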